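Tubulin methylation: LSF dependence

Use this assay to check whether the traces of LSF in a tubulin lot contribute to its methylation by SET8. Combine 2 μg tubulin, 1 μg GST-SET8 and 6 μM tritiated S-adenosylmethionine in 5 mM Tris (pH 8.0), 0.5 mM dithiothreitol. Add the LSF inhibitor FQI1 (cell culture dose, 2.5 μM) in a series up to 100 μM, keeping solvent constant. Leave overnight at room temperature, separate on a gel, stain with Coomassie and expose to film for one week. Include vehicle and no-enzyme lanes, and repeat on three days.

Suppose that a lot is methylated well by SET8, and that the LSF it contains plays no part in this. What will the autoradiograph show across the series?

The film records tritiated methyl groups attached to protein. If LSF contributes nothing, FQI1 can change the tubulin signal only by acting on something else in the reaction.

One possibility is direct inhibition of SET8, since 100 μM is forty times the cell culture dose and selectivity cannot be guaranteed there. However, FQI1 is a small, neutral quinolinone with little resemblance to S-adenosylmethionine or the basic peptide that SET8 recognises. It would have to remove a substantial fraction of the activity to show clearly on film after an overnight incubation, and nothing given suggests that potency. Precipitation or aggregation could interfere at the highest concentrations, but would be unlikely to produce a graded decline starting near 2.5 μM.

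Another possibility is binding to tubulin itself, as FQI1 can perturb microtubules. Yet tubulin in dilute Tris at room temperature, without added GTP or magnesium, will not be assembling appreciably. Blocking polymerisation should therefore matter little, and a small ligand would have to conceal the particular lysines being methylated.

The autoradiograph should most likely show a tubulin band at about 50 to 55 kDa with essentially the same intensity in the vehicle lane and across the FQI1 series, matched by even Coomassie staining. The no-enzyme lane should be blank, and any GST-SET8 automethylation band higher up should also remain steady. An unexpected dip confined to the top doses would warrant testing SET8 on histone H4, but the expected result is a flat series.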